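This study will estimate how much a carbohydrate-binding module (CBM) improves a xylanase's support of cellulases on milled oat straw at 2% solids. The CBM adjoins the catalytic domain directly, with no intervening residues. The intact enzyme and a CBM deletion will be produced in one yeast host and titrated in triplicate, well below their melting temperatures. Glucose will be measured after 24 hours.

Use the planned deletion as the sole truncation. A second one is warranted when removing a CBM leaves a glycosylated linker, which can weaken the control on straw and enlarge the apparent benefit. That effect varies between laboratories and needs checking in such enzymes. Here the domains join directly, so the deletion already is the bare catalytic domain. We will interpolate the molar doses giving equal glucose release at several targets, and report the deletion's dose divided by the intact enzyme's, with uncertainty, as the CBM benefit.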